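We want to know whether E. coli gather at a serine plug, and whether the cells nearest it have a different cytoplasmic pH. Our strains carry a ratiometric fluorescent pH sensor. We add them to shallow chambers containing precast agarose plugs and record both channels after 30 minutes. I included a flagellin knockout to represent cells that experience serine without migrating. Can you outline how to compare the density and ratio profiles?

The customary analysis treats the knockout as an evenly spread reference, but next to the plug there may be almost no knockout cells to measure. Dividing by their density then inflates attraction, and their apparent pH is just the ratio of two backgrounds.

Precast gel probably keeps a layer of unstirred, cell-free liquid around it during filling. If that layer were 60 µm wide, t = w²/(2D) gives two and a half hours for non-swimmers at 0.2 µm²/s, against seconds for swimmers at a few hundred µm²/s. Expect an empty band and then a plateau.

1. Get controls that can reach the gel. Use the sensor-bearing wild type with buffer plugs and a sensor-bearing, swimming Tsr deletion strain with serine plugs. Neither should pile up appreciably. The latter still metabolizes serine, making it the useful pH comparison.
2. Record everything at 30 minutes, on opposing sides of roughly four independent plugs each.
3. Define zero by the visible agarose boundary, wherever the cells start.
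4. Count cells per area in edge-parallel bins of 10 µm or less, and normalize to the distant plateau.
5. Take the knockout's half-plateau position as the width of the empty band.
6. Obtain enrichment by dividing the normalized wild-type serine profile by each swimming control.
7. Calculate background-subtracted sensor ratios only in bins with enough cells to give signal clearly above background. Leave the others blank, and compare strains at equal distances. The knockout says nothing about pH where it is absent.

The band is documented for only one chamber design, and its origin is inferred. Test yours with a serine-free plug: a filling artifact will appear at once, keep out inert cell-sized beads as well as knockouts, and let swimmers in. Exclusion of swimmers points to a gel skirt or a misplaced zero, while widening points to fluid movement.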